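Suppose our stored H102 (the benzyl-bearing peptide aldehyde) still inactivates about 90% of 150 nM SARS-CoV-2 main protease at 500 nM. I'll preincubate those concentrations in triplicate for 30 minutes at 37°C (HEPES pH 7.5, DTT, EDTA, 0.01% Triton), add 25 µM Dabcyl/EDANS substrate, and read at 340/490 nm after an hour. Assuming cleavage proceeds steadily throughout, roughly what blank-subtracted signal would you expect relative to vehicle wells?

I start with the enzyme left working: 90% inactivation leaves about 15 nM, against 150 nM in vehicle wells. With steady cleavage, product accumulates in that same ratio.

Could inhibition relax once substrate arrives? Peptide aldehydes bind the catalytic cysteine reversibly, but roughly 365 nM inhibitor remains free, and 25 µM substrate is around or below the usual Km for these peptides. I'd expect at most a modest upward shift, and substantial recovery during the hour would contradict your steady rate.

I also wonder about the vehicle wells running out of substrate. They hold only about 170 substrate molecules per enzyme, so roughly three turnovers a minute would consume everything, which this protease can manage. A plateau would let the inhibited wells catch up and understate inhibition. Your assumption excludes that, although a few early reads of the same plate would be worthwhile to confirm it holds in practice.

With cleavage steady as stated, I'd expect a blank-subtracted signal of roughly 10% of vehicle.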